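An electrophysiologist would naturally assume that a smooth calibration is a sound one. Today's reading says otherwise. If the voltages used to calibrate a dye are computed from exaggerated sodium and chloride permeabilities, their span is too narrow. The dye's fitted sensitivity rises to compensate, and later responses are underestimated.

I found something similar on NMR of fats. Allot each crystal form a single decay function, and the fit reports a form that diffraction can't find, probably because that term collects what another failed to describe. In both, the part allowed to move pays for the part held still.

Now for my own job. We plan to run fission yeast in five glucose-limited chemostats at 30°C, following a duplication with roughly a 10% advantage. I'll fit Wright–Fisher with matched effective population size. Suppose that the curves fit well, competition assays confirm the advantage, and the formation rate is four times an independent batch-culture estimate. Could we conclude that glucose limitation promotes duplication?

What I'm holding still is the life cycle: discrete generations, indifferent to nutrient, with no start-up period. It corresponds to the permeabilities or the single decay function, while my rate can move like the dye's sensitivity.

For budding-yeast chemostat dynamics at this strength of selection, Wright–Fisher is known to overstate the rate three- to fivefold while getting the advantage right. I can only suspect the same factor in fission yeast, but it would account for our entire effect. Neither the good fit nor the competition assays would count against it. So we couldn't draw that conclusion yet.

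I'll build a chemostat simulator with our growth parameters, dilution rate and competing mutants, running from inoculation. Then I'll generate trajectories with known rates near ours and fit them with both models, noting the bias and how often the intervals contain the truth. Only the chemostat model's estimate, or the Wright–Fisher rate divided by that measured bias, gets compared with the batch figure.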